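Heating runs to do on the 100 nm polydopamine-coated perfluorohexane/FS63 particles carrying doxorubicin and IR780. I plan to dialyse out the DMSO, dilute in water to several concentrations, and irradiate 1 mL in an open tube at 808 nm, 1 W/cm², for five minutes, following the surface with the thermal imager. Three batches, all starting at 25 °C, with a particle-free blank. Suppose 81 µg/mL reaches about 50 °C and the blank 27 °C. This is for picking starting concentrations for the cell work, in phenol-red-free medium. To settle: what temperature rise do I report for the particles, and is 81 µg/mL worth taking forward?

Perfluorohexane boils at about 56 °C, close enough to 50 °C to ask whether vaporising cores could cap the temperature or disturb the surface reading. However, confinement in a coated 100 nm droplet generally raises the vaporisation temperature, and there is very little liquid to boil. Even if all 81 µg were perfluorohexane, vaporising it would take roughly 0.01 J, against about 105 J to warm 1 mL of water by 25 °C. That would not show in the heating curve, and any bubbles would be a few microlitres in total.

Report a surface rise of 25 °C for the suspension and 2 °C for the blank, giving 23 °C attributable to the particles. Give the mean and standard deviation of the three batches, with concentration, volume, wavelength, irradiance and time.

Yes, 81 µg/mL is worth taking forward, since it heats enough to reach cell-killing temperatures. Cells starting at 37 °C will need a smaller rise, so run roughly 20, 40 and 81 µg/mL, with and without the laser.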